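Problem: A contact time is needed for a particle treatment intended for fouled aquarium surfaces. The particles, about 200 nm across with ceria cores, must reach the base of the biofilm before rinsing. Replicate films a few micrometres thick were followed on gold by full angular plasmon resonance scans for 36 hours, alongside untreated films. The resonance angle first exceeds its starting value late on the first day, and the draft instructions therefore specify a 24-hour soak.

Likely cause: The angle crossing may come long after the particles do. Particles in the bottom 300–400 nm push the angle up, while biofilm loosening pulls it down. It can decline for about eight hours regardless of penetration, so the proposed soak may be unnecessarily long.

Remedy: Estimate arrival from the reflectivity at the bottom of the dip, which increases with scattering near the gold. Return to scans that have not been individually rescaled and fit each minimum locally. Compute ΔR = R(t) − R(injection), then subtract the untreated films' ΔR. Mark when the result climbs above replicate variation and stays there, and choose candidate soak times from that point onward. Treat the late angle rise as supporting evidence of accumulation. Avoid timing entry by the waveguide feature, which can disappear as the total internal reflection edge rounds. Ordinary maturation also rounds that edge.

Verification: Rinse films at the candidate times and locate the particles confocally before revising the instructions. Restructuring can raise R too, and timings are not established across species.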